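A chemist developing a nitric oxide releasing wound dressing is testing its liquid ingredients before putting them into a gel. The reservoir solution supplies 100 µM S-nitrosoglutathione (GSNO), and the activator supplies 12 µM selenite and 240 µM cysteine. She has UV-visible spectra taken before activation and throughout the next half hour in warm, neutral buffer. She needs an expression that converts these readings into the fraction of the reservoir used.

Begin with everything that absorbs. Selenite and thiol can generate secondary products with a broad spectrum, so the corrected reading is

A(t) = A334 − A500 = A_start·[1 − f(t)] + P(t).

Here f is the fraction decomposed, and P is product absorbance at 334 nm minus that at 500 nm. Because the product spectrum slopes, P stays positive despite the subtraction. Rearranging gives

[A_start − A(t)]/A_start = f(t) − P(t)/A_start.

The usual calculation therefore falls short by P/A_start. With A_start near 0.09 in a 1 cm cuvette, a P of just 0.045 would conceal half the reaction.

Timing offers a way out. With cysteine at these concentrations, f approaches 1 in roughly five minutes, whereas P mostly grows later and then holds steady. A flat final trace can thus consist entirely of P.

Every reading gives a lower bound on the final extent, and the smallest reading gives the tightest one:

f ≥ (A_start − A_min)/A_start.

Report this value with its time. Then inspect the spectra, where a missing 334 nm band supports completion and rising uncorrected A480 shows products accumulating.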